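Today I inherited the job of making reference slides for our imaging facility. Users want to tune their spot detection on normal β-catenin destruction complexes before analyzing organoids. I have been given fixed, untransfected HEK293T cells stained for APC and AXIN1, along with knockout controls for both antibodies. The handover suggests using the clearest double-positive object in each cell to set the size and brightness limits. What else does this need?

I need an E1B-55k co-stain before I call anything a reference object. These cells make that adenoviral protein, and it sweeps endogenous APC, AXIN1, DVL2 and tankyrase into what is usually a lone perinuclear aggregate spanning 1–4 µm. Picking the clearest object would probably select it and teach the software to ignore small foci. The knockout controls cannot warn me, since the antibodies are finding their true targets.

I should not assume our stock has these bodies, though. Other labs see them to varying degrees, and perinuclear position is insufficient evidence. I will count them by segmenting E1B-55k in three dimensions, filling the hollow centers and listing overlapping objects separately. Only after excluding them will I set limits for faint spots.

To confirm, I will compare two independent E1B-55k siRNAs with a control, blot at around 72 hours, and score at least 100 cells each.

For the final slides, I want a line with working WNT signaling and no E1B-55k. I will label its foci as candidates, because native complexes may escape confocal resolution.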